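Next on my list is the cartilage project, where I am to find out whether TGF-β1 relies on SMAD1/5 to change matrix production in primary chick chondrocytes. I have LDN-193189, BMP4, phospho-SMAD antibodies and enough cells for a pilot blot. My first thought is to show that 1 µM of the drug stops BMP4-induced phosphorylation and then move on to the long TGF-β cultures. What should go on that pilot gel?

I need TGF-β lanes. The mammary lines MDA-MB-231 and NMuMG retain some TGF-β-induced phospho-SMAD1/5 at this dose even though their BMP4 response disappears, so my first idea could mislead me. For them, supplementing LDN-193189 with SB-431542, at 0.25 and 0.125 µM respectively, finishes the block at 2 ng/ml TGF-β1 with little loss of phospho-SMAD2.

I can't assume chondrocytes match. I'll run LDN-193189 with and without TGF-β at peak signal, about an hour, where a darker TGF-β lane means incomplete inhibition. Beside those, I'll try both combinations as starting doses and check that phospho-SMAD2 is spared.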